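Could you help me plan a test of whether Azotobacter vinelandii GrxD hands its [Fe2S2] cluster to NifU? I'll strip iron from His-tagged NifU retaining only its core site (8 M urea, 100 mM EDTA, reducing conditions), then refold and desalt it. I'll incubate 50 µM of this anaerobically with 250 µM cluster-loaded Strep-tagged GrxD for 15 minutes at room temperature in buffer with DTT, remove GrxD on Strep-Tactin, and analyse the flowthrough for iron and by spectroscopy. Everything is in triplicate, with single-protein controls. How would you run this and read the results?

Let's follow the iron. We start with roughly 125 µM cluster if GrxD carries one per dimer, against 50 µM NifU sites, so there is enough donor. We first confirm that refolded NifU is soluble, iron-free and cleared of EDTA.

During incubation, could DTT extract the cluster and ferry it across? Thiols can exchange with cluster ligands, but this route would have to deliver tens of micromolar cluster in 15 minutes to explain substantial loading. With low millimolar DTT and a stable donor, that seems less likely than transfer on contact. GrxD alone will reveal bulk release, although it could miss a small mobile pool that NifU continually traps. We can check that with a reaction desalted free of DTT, or by separating the proteins with a dialysis membrane that demonstrably passes small iron complexes on this timescale.

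At the column, escaped GrxD would bring its own cluster, so we stay well below resin capacity and blot the flowthrough for it. Some NifU may remain with GrxD, so we normalise iron to the NifU actually recovered.

I would run it as planned, keeping everything anaerobic and adding that DTT check. Transfer should give NifU up to two irons per monomer and a ferredoxin-like [Fe2S2] spectrum, ideally with its characteristic visible CD and reduced EPR signals, while both single-protein flowthroughs stay near blank. Iron without that spectrum suggests adventitious binding. Loading that persists without DTT, or disappears across the membrane, supports direct handover, which is the likelier outcome.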